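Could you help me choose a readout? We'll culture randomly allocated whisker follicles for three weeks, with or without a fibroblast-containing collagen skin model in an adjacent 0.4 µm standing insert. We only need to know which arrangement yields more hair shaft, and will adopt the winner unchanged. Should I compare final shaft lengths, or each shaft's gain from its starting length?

Follicles differ in vigor, but random allocation keeps that from favoring either group. Your plan does put motile cells beside a specimen for weeks, and such cells may not stay put. Fibroblasts can reach a neighboring insert in about that time, by an unknown route, and cover its contents with cells and matrix. Labs report mixed results, so check separation whenever you claim a soluble effect or measure bulk tissue growth.

Your question involves neither. Fibroblasts don't make hair shaft, so they can't be counted as your product. If they arrive and help or hinder the follicle, that is part of how the arrangement performs, and you will be using that same arrangement.

Go ahead with the ordinary inserts, and use gain in length, which removes differences in initial trimming. Measure each shaft at the start and at harvest, average the gains within wells, and adopt whichever arrangement gives more.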